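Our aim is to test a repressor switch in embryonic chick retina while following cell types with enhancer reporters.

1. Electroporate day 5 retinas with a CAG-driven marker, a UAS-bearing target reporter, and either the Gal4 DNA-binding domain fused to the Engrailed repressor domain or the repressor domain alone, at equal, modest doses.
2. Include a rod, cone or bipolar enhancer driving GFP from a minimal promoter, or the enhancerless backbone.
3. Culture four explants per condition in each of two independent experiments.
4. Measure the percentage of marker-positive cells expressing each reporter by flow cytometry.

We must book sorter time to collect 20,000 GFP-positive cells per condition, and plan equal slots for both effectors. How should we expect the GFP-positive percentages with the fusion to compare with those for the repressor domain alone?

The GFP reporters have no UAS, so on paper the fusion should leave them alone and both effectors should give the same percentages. What would have to be true for that to fail? The fusion would need either to bind the GFP plasmids or to change the cells that express them. If its DNA-binding domain came from a retinal transcription factor, I would take both possibilities seriously, because repressing that factor's targets could alter differentiation and shift even unrelated enhancers. But Gal4 is a yeast protein, and it displaces no factor that the retina uses. Its intended sites are on the separate target reporter. Any general burden from the Engrailed domain should be shared, since both arms receive it at equal, modest doses.

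I therefore expect similar GFP-positive percentages with the two effectors for each enhancer, and would book equal slots as planned. The rod, cone and bipolar reporters may label very different fractions of cells, so I would size each pair of slots for its own enhancer. The enhancerless backbone should stay near zero in both arms, so I would run it for a fixed number of events.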